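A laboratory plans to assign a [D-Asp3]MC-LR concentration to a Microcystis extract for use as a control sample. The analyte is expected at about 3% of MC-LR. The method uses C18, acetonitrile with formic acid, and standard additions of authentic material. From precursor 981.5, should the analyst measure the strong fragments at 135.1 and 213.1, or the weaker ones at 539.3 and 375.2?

Ion suppression is the usual concern in a crude extract, but standard additions already correct for it. More troubling is that a scarce molecule would be recognised by properties that its relatives may share. Anything that passes the same tests is added to its total.

DNA replication assays meet this problem when molecules that restarted beyond damage are collected by their resistance to cutting. Other daughter molecules also survive, for unknown reasons, and inflate the band until their newly made strands are examined.

Here the shared tests are mass, retention and the two strong fragments. MC-LR can be accompanied by isomers of the analyte that lack an Adda backbone methyl, and two can coelute with it while passing the ion-ratio check. Their abundance varies, but at 1% of MC-LR they would raise this result by a third, assuming equal response. Later runs would then be judged against an inflated value.

The weaker pair is the right choice, because it locates the missing methyl. Quantify on 981.5 → 539.3 and qualify on 375.2, lengthening dwell times if necessary. Confirm separation from [Dha7]MC-LR, which also gives 539.3 and elutes with MC-LR. Monitor the counterparts shifted by 14 Da, at 553.3 and 361.2, together with 585.3. Assign the value once concentrations from 539.3 and 375.2 agree in the extract itself.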